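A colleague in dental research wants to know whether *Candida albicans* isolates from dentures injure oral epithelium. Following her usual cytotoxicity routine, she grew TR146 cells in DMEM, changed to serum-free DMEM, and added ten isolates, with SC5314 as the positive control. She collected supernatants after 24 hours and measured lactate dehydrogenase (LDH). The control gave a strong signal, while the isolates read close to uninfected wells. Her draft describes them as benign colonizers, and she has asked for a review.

The conclusion is premature. Epithelial damage depends on hyphae and their toxin, candidalysin. SC5314 forms hyphae so readily that it works in serum-free DMEM, where most vaginal isolates stall as yeasts or short germ tubes. Denture isolates may do likewise. However, the evidence favoring RPMI-1640 is limited to vaginal isolates on A431 cells, so she needs her own medium comparison.

She should take several isolates and SC5314 through these steps, alongside a matching DMEM arm:

1. Seed about 5 × 10⁴ cells per well in a 96-well plate and grow to confluence, preferably in RPMI with 10% serum.
2. Withdraw serum overnight in RPMI.
3. Replace the medium with 100 µL of serum-free, phenol red-free RPMI.
4. Suspend yeasts in that same medium at 5 × 10³/mL and add 100 µL. This supplies one yeast per 100 cells at the stated cell count. Give uninfected wells medium alone.
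5. Incubate for 24 hours at 37°C in 5% CO₂.
6. Examine infected wells for hyphae, and make sure uninfected TR146 layers have tolerated the change.
7. Spin the plate gently, collect supernatants, and measure LDH.
8. Express damage as 100 × (isolate − uninfected)/(SC5314 − uninfected), with controls from the same plate and medium.
9. Repeat independently to establish which isolates consistently rise above background.

She should not add serum to encourage filamentation during infection. It carries its own LDH and drives even poor filament formers into hyphal clumps. Nor can she count on a heavier inoculum, since it is unknown whether that compensates for DMEM.

Modest signals deserve attention, as vaginal isolates typically reach only a tenth to a third of reference damage even in RPMI. If her isolates filament and cause damage there, the original negatives reflected the medium. If SC5314 remains the only responder, she should investigate the conditions further before using the word "benign."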